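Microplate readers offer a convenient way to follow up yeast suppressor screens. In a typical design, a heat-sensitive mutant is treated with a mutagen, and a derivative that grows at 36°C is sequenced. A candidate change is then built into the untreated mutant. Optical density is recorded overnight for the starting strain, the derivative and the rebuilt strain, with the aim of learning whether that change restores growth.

A flat curve at 36°C cannot exclude the candidate. Other mutations may have helped the derivative grow, and a real suppressor lacking that help can leave cells unable to divide. Lower the temperature by 0.5°C per run until the starting strain just grows. Then compare all three strains at every setting from there to 36°C, checking the actual well temperature, because half a degree can expose the effect. Improvement only in cooler runs indicates partial suppression. Discard the candidate only if it fails there too and reverting it leaves the derivative's growth unchanged.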